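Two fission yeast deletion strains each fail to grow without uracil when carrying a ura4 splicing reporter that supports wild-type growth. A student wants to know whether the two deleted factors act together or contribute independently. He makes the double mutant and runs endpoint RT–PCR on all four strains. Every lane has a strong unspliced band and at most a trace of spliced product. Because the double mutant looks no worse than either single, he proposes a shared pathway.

**Question 1: Does the gel support his model?**

It cannot test it. Even wild type is near the detection floor, although it splices enough to form colonies. An additional defect in the double mutant would be invisible. The plates cannot help either, since both singles already fail.

**Question 2: How can he make an additional defect visible?**

He should shorten the branchpoint-to-acceptor spacing in stages, for example to 21, 16 and 12 nucleotides, and assay all genotypes with each construct. He needs an intermediate reporter on which wild type gives a bright band and both singles give reduced but measurable bands. The singles may now grow without uracil. The original remains his growth reporter, and the efficient one becomes his detection control.

**Question 3: What should he then compare?**

Using validated exon-junction quantitative RT–PCR with near-perfect efficiency, he should calculate 2^(Ct of a same-plasmid reference − Ct of spliced RNA) and divide by the wild-type value. A double mutant resembling the more severe single is consistent with a shared pathway only if a further decrease could have been measured.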